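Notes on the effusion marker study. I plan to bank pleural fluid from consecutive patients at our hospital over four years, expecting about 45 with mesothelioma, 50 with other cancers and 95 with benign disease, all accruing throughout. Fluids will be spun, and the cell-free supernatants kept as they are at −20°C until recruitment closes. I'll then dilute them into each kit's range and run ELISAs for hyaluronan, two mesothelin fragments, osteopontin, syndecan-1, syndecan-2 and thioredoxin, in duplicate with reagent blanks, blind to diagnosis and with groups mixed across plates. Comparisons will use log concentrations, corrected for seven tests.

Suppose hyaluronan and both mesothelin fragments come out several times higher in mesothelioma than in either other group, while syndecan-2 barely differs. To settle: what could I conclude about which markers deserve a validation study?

Let's follow the markers from the pleural space to the plate. They are secreted or shed into fluid, which we draw and spin. Anything still attached to cells leaves with the pellet, including membrane-bound syndecan-2. Its flat result therefore tells us about the soluble form and says little about tumour expression. Since we want a supernatant test, that is the right fraction to judge.

Next comes up to four years at −20°C, where some protein may be clipped, oxidised or aggregated until the antibodies miss it. Could that manufacture our differences? All three groups accrue throughout, so they should have similar storage ages. Even if the oldest samples lost half their signal, a chance six-month imbalance between groups would shift the comparison by only about 10%. A severalfold artefact would need far greater loss, concentrated in the comparison groups, and hyaluronan and soluble mesothelin are fairly robust. Decay would mostly add scatter. It matters more for a negative result with a fragile protein such as osteopontin, or if syndecan-2 has fallen to the assay floor. Plotting log concentration against storage time within each group would reveal a substantial drift.

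Finally, we dilute and read. Hyaluronan-rich fluid is viscous and can be under-pipetted, but that would tend to lower the mesothelioma readings and shrink our difference. With samples in range and groups mixed across plates, this step is unlikely to create it.

So, provided the differences survive the planned correction, we can conclude that hyaluronan and both mesothelin fragments deserve validation, particularly as they separate mesothelioma from other cancers as well as benign disease. Soluble syndecan-2, if measurably above blank, does not earn a place. The two fragments come from one precursor and may be largely redundant, so the validation should test what each adds to hyaluronan, and establish sensitivity and specificity in independent, freshly collected fluids.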